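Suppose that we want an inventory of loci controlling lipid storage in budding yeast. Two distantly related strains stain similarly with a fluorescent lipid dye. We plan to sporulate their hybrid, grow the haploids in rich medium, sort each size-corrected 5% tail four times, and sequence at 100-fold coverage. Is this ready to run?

Notice that selection will act on bundles of causes. Opposing members of a bundle offset one another, leaving little to detect. A diet's effect on worm survival can similarly disappear when fewer early deaths are combined with more late ones.

Here the bundles are chromosome segments left intact by one meiosis. A segment carrying both a fat-raising and a fat-lowering allele may barely respond to four sorts, so the inventory could omit both.

Revise the plan. Intercrossing without selection can expose more loci, probably by breaking such pairs, while repeated sorting mostly enlarges existing peaks. Insert two cycles of large-scale random mating and sporulation before staining, even if only one sort then fits. Because laboratories report mixed results, sort some original haploids identically and compare locus counts at a matched false discovery rate.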